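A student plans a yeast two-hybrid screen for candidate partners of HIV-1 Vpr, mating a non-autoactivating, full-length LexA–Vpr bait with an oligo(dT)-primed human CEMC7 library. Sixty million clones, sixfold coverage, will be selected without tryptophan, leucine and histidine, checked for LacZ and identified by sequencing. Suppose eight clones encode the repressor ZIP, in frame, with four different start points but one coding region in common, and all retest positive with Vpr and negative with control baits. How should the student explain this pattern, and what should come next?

Four different start points mean that at least four independent cDNAs were selected, so the result cannot come from one lucky clone being amplified. Repeats among the eight are expected at sixfold coverage. Oligo(dT) priming copies transcripts from the 3′ end, giving inserts that lack varying amounts of the N-terminal coding sequence. The region they all retain should therefore contain the binding site, although it may be larger than the minimal site.

Could this be an artefact of fused fragments in yeast? A chance sticky junction would not recur at four different positions, and the non-autoactivating bait, positive retests and negative control baits argue against reporter activation by either protein alone or by indiscriminate binding. Whether the proteins meet in human cells is beyond any yeast screen, but the aim here is to nominate candidates, and this is strong evidence for one.

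The student should explain the pattern as a reproducible, specific two-hybrid interaction between Vpr and ZIP, with the shared, probably C-terminal, region sufficient for it. ZIP should go forward as a leading candidate partner. The next step is reciprocal co-immunoprecipitation of Vpr and full-length ZIP in human cells, with tag-only controls and ideally endogenous ZIP. Testing the shared region alone and ZIP lacking that region would confirm the mapping, and a pull-down with purified proteins would test whether binding is direct.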